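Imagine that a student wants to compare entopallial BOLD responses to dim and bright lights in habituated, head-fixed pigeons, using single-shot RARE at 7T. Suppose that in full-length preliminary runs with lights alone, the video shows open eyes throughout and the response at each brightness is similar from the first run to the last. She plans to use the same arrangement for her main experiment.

**1. When would there be a reason to change an arrangement like this?**

Habituated pigeons can shut their eyes and seem to sleep during unrewarded viewing. When they do, and a combined response is acceptable, one can withhold water overnight with approval and supply a sip with each light. In fixed pigeons imaged with single-shot RARE at 7T, drinking makes little difference to head motion or image quality.

**2. Which fact decides her case?**

Her birds keep their eyes open and give stable responses for the whole session, so there is no dozing to counter. Water has no proven advantage over unrewarded viewing. It would also require restriction and turn each measurement into a response to light plus water, with contributions that regression could not separate.

**3. How should she run the main experiment?**

She should leave the birds on their normal water supply and keep the camera running. She should then present the dim and bright lights in a balanced order, without rewards, and compare the visual responses as she intended.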